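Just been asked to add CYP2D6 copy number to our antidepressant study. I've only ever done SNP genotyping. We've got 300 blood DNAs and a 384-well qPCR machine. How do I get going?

Use a commercial TaqMan copy number assay for CYP2D6 exon 9, duplexed with RNase P as the two-copy reference. It runs much like SNP genotyping, except that you compare Ct values, so consistent DNA input matters more. Predesigned assays also spare you the difficulty of avoiding the nearly identical CYP2D7 pseudogene. I would add a second assay in intron 2 or intron 6, because hybrid genes are common. Exon 9 alone is the budget option, and avoids counting the nonfunctional *36 allele frequent in East Asian populations.

Quantify the DNA by fluorescence and dilute it to 5 ng/µL. Each 10 µL reaction takes 5 µL of 2x genotyping master mix, 0.5 µL of each 20x assay (target and reference), 2 µL of DNA and 2 µL of water. Run quadruplicates at 95°C for 10 minutes, then 40 cycles of 95°C for 15 seconds and 60°C for 60 seconds. Allow four plates per target, plus repeats.

Order Coriell DNAs with GeT-RM consensus genotypes covering zero, one, two and three copies, plus a hybrid. Try these with about 20 of your samples first, then include them and a no-template control on every plate. Copy number is twice the relative quantity obtained by the delta delta Ct method against a two-copy calibrator, and CopyCaller software will calculate it for compatible exports. Repeat samples with a replicate SD above about 0.15 cycles or results midway between integers. Most people will have two copies, and three versus four is the difficult distinction.

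You will also need SNP genotypes to predict metaboliser status, since a duplicated inactive allele adds no activity. Cover at least *2, *3, *4, *6, *9, *10, *17, *29 and *41, and translate the results using CPIC activity scores. Reproducible disagreement between your two assays usually means a hybrid. Occasionally a variant under a primer or probe hides one copy instead, giving a clean result that is one too low, so treat calls from exon 9 alone as unconfirmed. Send samples whose assays disagree, and duplications where the amplified allele is unclear, for long-range PCR or long-read sequencing. If you only need this once, get a quote for outsourcing everything.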